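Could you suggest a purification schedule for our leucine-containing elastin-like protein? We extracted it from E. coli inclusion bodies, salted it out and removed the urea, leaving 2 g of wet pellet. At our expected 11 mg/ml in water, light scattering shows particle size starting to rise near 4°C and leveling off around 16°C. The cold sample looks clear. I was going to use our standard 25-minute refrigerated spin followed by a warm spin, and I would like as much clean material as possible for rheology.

Cut the refrigerated spin to 2 minutes, extending it only as needed to clear contaminants. Despite its appearance, your sample is beginning to aggregate at 4°C. Most should stay in the supernatant, but your standard run could cost nearly a third, against about a fifth for a brief one.

1. Take up the pellet in 15 ml of cold water. Leave urea out, since 4 M can prevent the transition at any convenient warming temperature.
2. Test small portions at 17,000 g and 4°C for 2, 5, 10 and 25 minutes, and check whether they have warmed.
3. Measure ELP in both fractions by densitometry, allowing for dilution and volume. Loss is the pellet's share of the total, and expected supernatant mass is input × (1 − loss). Trust these values over my estimates, which reflect only one construct.
4. Process the rest using the shortest adequate time.
5. Hold the supernatant at room temperature for 30 minutes, then centrifuge for 20 minutes at 25°C.
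6. Redissolve the product cold and assess it by gel and A260/A280.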